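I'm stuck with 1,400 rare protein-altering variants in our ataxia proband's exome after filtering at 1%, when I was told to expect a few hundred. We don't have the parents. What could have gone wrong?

My best bet is that the frequency filter is missing common variants. Lacking parents doesn't explain it, since a singleton should still give roughly 300–600. Sort your list by frequency and look up twenty variants with blank values in the gnomAD browser, using the correct build. If they turn out to be common, you probably have a build mismatch, an outdated database or unnormalized indels, with missing values passing as rare. Split and left-align with bcftools norm, then reannotate with VEP and gnomAD v4 on GRCh38.

Next most likely are poor calls, which look rare because they aren't real. Suspect these if many have low depth or skewed allele balance, or if indels are unusually abundant. Keep PASS calls with depth of at least 10, genotype quality of at least 20 and heterozygous allele balance of about 0.25–0.75. Many heterozygotes at low allele fractions would justify a contamination check with VerifyBamID2.

If the calls are good and properly annotated, consider ancestry. Filter on the highest population frequency rather than the global one, and add a regional database or other exomes from your facility if the proband's population is poorly represented. Also make sure you are counting unique variants, since one row per transcript can multiply the total.

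Even if the count stays high, you can move on. Use 0.5–1% for homozygous or potentially compound heterozygous variants and below 0.01% for dominant candidates, and include X-linked genes. Start with the PanelApp ataxia genes, then run Exomiser with specific HPO terms, which should leave a few dozen to review. Any available relative may help with phase and segregation.

If nothing convincing emerges, call exon-level copy number changes and check mitochondrial DNA. Arrange repeat expansion testing now if it hasn't been done, including FXN, the common spinocerebellar ataxias and, for adult onset, RFC1 and FGF14, because exomes largely miss these frequent causes.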